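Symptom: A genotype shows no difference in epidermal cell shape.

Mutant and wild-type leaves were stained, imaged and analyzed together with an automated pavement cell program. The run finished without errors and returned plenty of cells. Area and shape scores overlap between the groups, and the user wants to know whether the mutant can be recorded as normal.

Possible causes: The mutant may be normal, or the program may have lost its largest, most lobed cells. Such losses survive any statistical test, even when a less-lobed control separates well. Evidence is limited to membrane-stained Arabidopsis, so check your own material.

Diagnosis:

1. Display outlines on the raw images and count omitted or fragmented cells by genotype.
2. Most importantly, resample without the program. Working blind, outline all complete, in-focus cells crossing each field's diagonal. Take about 60 to 100 cells from at least seven plants per genotype in each of two or three replicates.
3. Obtain area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).
4. Compare the methods' large-area and low-circularity tails. Diagonals oversample large cells, so also compare found and omitted cells among your outlines.

Remedy: Estimate the genotype effect both ways from plant-level values. Use your outlines if shape predicts detection or the effects differ, and state that automated features cover detected cells only. Record normal lobing only when the independent sample's confidence interval excludes a meaningful difference.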